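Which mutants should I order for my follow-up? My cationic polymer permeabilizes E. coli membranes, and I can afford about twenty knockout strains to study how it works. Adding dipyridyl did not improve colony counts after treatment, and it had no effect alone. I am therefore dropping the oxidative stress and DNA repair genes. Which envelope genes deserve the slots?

Keep those genes for now, because your counts haven't excluded radicals. Even when harmless alone, dipyridyl can worsen a membrane-active compound's radical signal, DNA damage and lethality. Reports are mixed across compounds, so check your polymer before ordering.

Run hydroxyphenyl fluorescein cytometry on polymer-treated cells with and without dipyridyl, alongside solvent and unstained controls. Unless the chelator lowers that signal, the missing rescue is inconclusive. Then compare aerobic and anaerobic killing without chelator. If killing survives both verified suppression and oxygen removal, favor envelope genes. Otherwise, keep all three groups represented.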